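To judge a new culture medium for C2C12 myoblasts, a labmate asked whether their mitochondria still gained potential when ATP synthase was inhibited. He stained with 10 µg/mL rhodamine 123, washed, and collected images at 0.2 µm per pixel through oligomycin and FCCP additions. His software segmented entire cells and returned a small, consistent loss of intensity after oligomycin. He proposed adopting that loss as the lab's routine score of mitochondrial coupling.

Before adopting the score, we need to know which compartment lost the light. At this loading, mitochondrial dye is quenched and its emission is presumed steady, leaving cytosolic depletion to signal hyperpolarization. Yet mitochondria emit so much of the total that fading by a twentieth can match halving the cytosolic dye. Oligomycin can cause such fading in insulinoma cells. Whether it does so in these myoblasts is an open question that consistency alone cannot settle.

His images allow a direct check. He should isolate mitochondria with a spatial high-pass filter and plot their intensity. A maximum projection of that filtered series will show everywhere they traveled, letting him place nuclear regions clear of them. He should then measure those regions without filtering, subtract background, and normalize to baseline. This gives a proxy for cytosolic dye, which FCCP should increase.

If oligomycin lowers it, hyperpolarization is supported. If only mitochondria and whole cells fade, he should abandon the score. Ranking media would still need a calibrated assay, since mitochondrial content and starting potential may differ.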